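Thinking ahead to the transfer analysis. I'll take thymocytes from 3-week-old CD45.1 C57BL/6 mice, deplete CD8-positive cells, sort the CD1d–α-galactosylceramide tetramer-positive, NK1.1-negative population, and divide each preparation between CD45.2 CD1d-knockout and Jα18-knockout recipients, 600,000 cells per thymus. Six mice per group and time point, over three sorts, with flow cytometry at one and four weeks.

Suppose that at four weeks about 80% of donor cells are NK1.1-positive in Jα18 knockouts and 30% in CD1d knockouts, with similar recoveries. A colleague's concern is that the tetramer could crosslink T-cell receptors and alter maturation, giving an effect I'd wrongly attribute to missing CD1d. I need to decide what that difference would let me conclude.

Let's draw one tube of sorted cells with two arrows leaving it. The tetramer carries a strong agonist and can crosslink receptors, so your colleague's mechanism is real. But that exposure happens before the split, and both sets of recipients get equally stimulated cells. To create a 50-point gap, it would have to act differently according to the host, which would itself point to a role for host CD1d. A brief pulse could shift the absolute percentages, perhaps contributing to the 30%, but it is unlikely to create such a large dependence four weeks later.

Next we ask whether the hosts differ in some other relevant way, such as competition or survival. Both lack their own invariant NKT cells, so the donor cells enter similarly vacant niches, with CD1d available in the Jα18 knockouts. If cells matured equally well and then selectively died or left without CD1d, going from 80% to 30% would require losing about nine-tenths of the positive cells. Total recovery would fall to under a third, unless the negative cells expanded to compensate. Our similar recoveries argue against that.

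So we can conclude that recipient CD1d is needed for efficient progression of these already selected NKT cells from NK1.1-negative to NK1.1-positive, and tetramer sorting does not explain the difference. Since 30% still convert, we should stop short of calling the requirement absolute, or of treating that figure as the rate for untouched cells. The comparison stands as designed.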